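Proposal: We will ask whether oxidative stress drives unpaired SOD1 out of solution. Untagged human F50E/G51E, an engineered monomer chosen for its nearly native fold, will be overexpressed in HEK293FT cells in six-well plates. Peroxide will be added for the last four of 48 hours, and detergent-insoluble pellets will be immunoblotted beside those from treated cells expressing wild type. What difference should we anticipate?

Review: The design relies on an altered protein staying soluble until it is challenged, and the grounds for this come from purified material. A subunit deprived of its usual contacts can fold well in a tube yet fare badly when a cell makes it in excess. If it leaves solution unprompted, whatever treatment was applied gets the credit.

I expect a much heavier monomer pellet than wild-type pellet, and I would expect that with no peroxide at all. You would be reporting stress sensitivity that you had not demonstrated. After 48 hours in these cells, untagged F50E/G51E is about as insoluble as the ALS mutant A4V. Lost dimer stabilization is a plausible reason, although the substitutions or the detergent may contribute.

Its presence in a pellet therefore cannot by itself show an effect of stress, or recruitment by another protein. Please first fractionate untreated cells expressing monomer, wild type or A4V, with your intended DNA dose, harvest time and detergent. Divide pellet signal by supernatant signal for each. Microscopy is no substitute, since fluorescent fusions of this monomer look misleadingly soluble. Unless its ratio is near wild type, rewrite the aim as a change in that ratio, measured with and without peroxide at both 24 and 48 hours.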